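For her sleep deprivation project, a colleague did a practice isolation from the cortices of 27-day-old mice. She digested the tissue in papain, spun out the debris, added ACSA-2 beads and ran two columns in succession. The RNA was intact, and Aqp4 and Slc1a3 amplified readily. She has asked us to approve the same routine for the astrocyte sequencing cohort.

I would hold off. Those markers would amplify even at 60% purity, which is plausible here because O4-positive oligodendroglia can account for a third of such eluates. Anything carrying beads sticks to both columns. She should first label the blocked suspension with anti-O4 beads for 15 minutes at 2–8°C, wash, and magnetically retain those cells. Only the run-through and column washes should then receive ACSA-2 beads. Something near 85% astrocytes is realistic, though sparsely documented, so she should verify the gain on a split sample stained for ACSA-2, O4 and viability.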